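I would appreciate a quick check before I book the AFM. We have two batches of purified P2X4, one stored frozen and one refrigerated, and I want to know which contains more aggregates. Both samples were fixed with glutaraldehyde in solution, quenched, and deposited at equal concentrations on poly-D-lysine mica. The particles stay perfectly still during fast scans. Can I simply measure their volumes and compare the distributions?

Anchoring receptors on polylysine is standard, and its drawback is that it can slow or hide a ligand-triggered shape change. That matters when protein must respond on the surface. Yours was fixed beforehand, and you need only static sizes, so go ahead.

Scan several randomly chosen fields from replicate deposits, using the same gentle force and alternating batches to limit bias from tip wear. Flatten the backgrounds, measure volumes with one threshold, and compare the fractions lying well above the single-receptor peak. Firm attachment helps this measurement.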